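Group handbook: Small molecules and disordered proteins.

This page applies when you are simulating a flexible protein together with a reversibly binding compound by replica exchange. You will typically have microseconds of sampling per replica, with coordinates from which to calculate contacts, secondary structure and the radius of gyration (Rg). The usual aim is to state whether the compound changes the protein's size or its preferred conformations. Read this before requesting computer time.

1. Budget for a separate ligand-free (apo) simulation. Match the force field, box and temperature ladder, and use a comparable length. This step matters most, because unbound frames from the ligand run can be about 1 Å more expanded than apo and can create the whole of an apparent compaction. Passing convergence checks does not exclude this. If you lack apo data, report only bound–unbound differences and state that the ligand's effect is undetermined.

2. Classify frames in the unscaled replica, since it alone samples the unmodified system. Bound means that any protein and ligand heavy atoms lie within about 6 Å.

3. Calculate ΔRg = Rg(bound) − Rg(apo). Estimate each error by blocking, because frames are correlated, and combine them as √(σ_bound² + σ_apo²). A difference within error is no detectable change in mean size. Compare all frames with apo to obtain the net effect at the simulated concentration.

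4. Report how unbound frames compare with apo. They should agree at full equilibrium in a large box, so disagreement suggests limited sampling or residual perturbation. A mismatch comparable to the bound–unbound gap disqualifies that gap as evidence of compaction. The evidence on its typical size and direction is slim, so test persistence with independent repeats.

5. For transiently helical proteins, examine size and helicity together, because populations can shift beneath a constant mean. Use Sα = Σ(1 − x⁸)/(1 − x¹²), where x is each six-residue window's RMSD from an ideal helix divided by 0.8 Å. Plot F = −RT ln P(Rg, Sα) for the apo and bound ensembles.

6. Define a compact helical state to quantify the shift. Set the Sα threshold just above the main apo minimum and the Rg threshold around the compact basin. Compare populations with errors, and vary both thresholds, since a robust shift should not hinge on one boundary. Present the outcome as a force-field prediction until experiments confirm it.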